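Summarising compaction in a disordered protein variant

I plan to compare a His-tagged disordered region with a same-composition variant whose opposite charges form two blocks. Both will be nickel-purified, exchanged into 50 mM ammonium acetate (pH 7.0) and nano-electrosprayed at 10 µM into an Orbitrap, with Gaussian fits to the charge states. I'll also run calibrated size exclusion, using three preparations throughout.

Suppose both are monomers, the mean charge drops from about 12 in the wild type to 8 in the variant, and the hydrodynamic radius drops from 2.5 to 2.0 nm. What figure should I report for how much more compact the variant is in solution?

Report that the variant's hydrodynamic radius is about 20% smaller, falling from 2.5 to 2.0 nm by size exclusion. Give the uncertainty from your three preparations.

The calculation is (2.5 − 2.0)/2.5 = 0.20. If you also want a volume, (2.0/2.5)³ is about 0.51, so the equivalent hydrodynamic sphere has roughly half the volume. Label that as derived from the radius, because an unqualified "50% more compact" would be ambiguous.

The fall in mean charge from 12 to 8 points the same way, but its 33% is not a measure of compaction. Charge is acquired as droplets evaporate, and blocks of opposite charge could pair up during that process and lower it regardless of the starting conformation. If the spectra were your only evidence, that would leave the conclusion open. Here, though, size exclusion measures the proteins in solution, where electrospray effects cannot operate, and it independently shows the smaller size. Any gas-phase contribution could alter the size of the charge shift without touching the 20% figure. Both proteins are monomers of the same composition, so neither mass nor oligomerisation explains the difference in radius.

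You could write: "Charge segregation reduced the hydrodynamic radius by about 20%, from 2.5 to 2.0 nm, and native mass spectrometry showed a shift in mean charge from 12 to 8, consistent with a more compact ensemble."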